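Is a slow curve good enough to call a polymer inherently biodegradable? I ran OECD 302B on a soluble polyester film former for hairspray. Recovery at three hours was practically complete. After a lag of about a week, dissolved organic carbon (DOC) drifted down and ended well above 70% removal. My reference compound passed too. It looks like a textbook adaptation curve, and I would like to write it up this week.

The customary reading is that an early drop means sorption and a gradual one means biology, but slow cleavage followed by sorption of the pieces also gives a gradual drop. Your early sample tested only the starting polymer. This week you can report DOC removal, adding that sorption was not excluded and biodegradation may be much lower.

To go further, record oxygen demand and DOC loss together in one set of closed bottles. Keep inherent-test loading, meaning 100–500 mg/L washed, pre-aerated sludge and 2.5–4 mg solids per mg carbon. Start low, because blanks must not exceed 150 mg O₂/L. Use pressure heads, NaOH traps and generous headspace, and run replicates with blank, reference and toxicity bottles for 28 days, unlit, at a fixed 22–25 °C.

Subtract blank uptake and express the remainder as a percentage of theoretical oxygen demand. The pass level is 60%. Degradable substances read somewhat lower by oxygen than by DOC, but a fail with a large gap points to unmineralized material. Few polymers have been examined this way, so yours may well pass both.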